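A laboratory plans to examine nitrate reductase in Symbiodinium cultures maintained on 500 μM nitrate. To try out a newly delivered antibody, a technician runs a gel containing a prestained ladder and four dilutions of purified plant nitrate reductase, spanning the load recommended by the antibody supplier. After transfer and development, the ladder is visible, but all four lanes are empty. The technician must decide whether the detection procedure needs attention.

Blaming these blanks on the culture medium would leave a technical fault unfixed. Symbiodiniaceae growing steadily on nitrate can contain too little nitrate reductase to detect, and a dependable band then requires nitrogen starvation followed by a few hours of nitrate in the light. This gel, however, carried known amounts of purified enzyme, so algal physiology played no part. Troubleshoot in the ordinary way. Stain the membrane to check transfer, verify antibody compatibility and dilutions, and repeat with fresh standard and detection reagent before loading any algal extracts.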